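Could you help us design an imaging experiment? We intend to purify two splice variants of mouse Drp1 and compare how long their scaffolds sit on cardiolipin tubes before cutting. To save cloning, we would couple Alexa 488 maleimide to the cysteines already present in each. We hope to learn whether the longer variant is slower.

Budget for the cloning. That chemistry essentially abolishes lipid-stimulated GTPase activity in purified human isoform 3, so your comparison could end up measuring label damage. GFP at either terminus impairs the human protein as well. The effects vary between laboratories and may differ in your variants, so qualify each separately.

1. Start with C-terminal mEGFP fusions. N-terminal mEGFP and BODIPY-FL iodoacetamide are other candidates, although severing with the latter is unproven.
2. Spin out aggregates and keep each probe free of unlabeled Drp1, which could cover for it.
3. Measure phosphate release by malachite green at 37 °C, using 1 µM protein and 1 mM GTP in magnesium-containing buffer, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Run each untagged variant alongside.
4. Give each probe ten minutes on tubes, wash, and look for retained fluorescence.
5. Combine probes that show both binding and stimulation 1:1 with their own untagged variant.

Confirm cutting against untagged protein at matched tube radii, then time the scaffolds with those mixtures.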